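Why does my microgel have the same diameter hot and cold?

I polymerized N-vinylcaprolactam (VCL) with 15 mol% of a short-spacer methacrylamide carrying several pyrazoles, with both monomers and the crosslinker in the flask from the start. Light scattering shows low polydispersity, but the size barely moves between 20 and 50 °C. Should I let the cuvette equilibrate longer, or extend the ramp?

Check whether your particles contain VCL before changing the ramp. Fast comonomers with hydrophobic groups close to the backbone can make uniform particles practically on their own at that loading, leaving nothing to collapse.

Run proton NMR on weighed, dialyzed, dried product in deuterated chloroform with an internal standard. Quantify the comonomer from a clear pyrazole peak and look for poly(VCL). If it is missing, longer equilibration cannot help. Use a long-spacer pyrazole methacrylate, or hold your comonomer back until about three minutes after initiation. Holding it back only partly corrects the composition, so repeat the NMR.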